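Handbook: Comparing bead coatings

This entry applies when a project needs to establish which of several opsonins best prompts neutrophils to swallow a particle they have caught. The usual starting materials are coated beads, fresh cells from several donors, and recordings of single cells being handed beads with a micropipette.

Rank coatings in suspension, and keep the recordings for mechanics. Pipette delivery can make C3b look equal to IgG, although freely bound C3b beads often stay outside.

1. Attach an Atto647 oligonucleotide covalently to the beads, then match opsonin densities so that dose cannot explain differences. Include uncoated controls.
2. Shake about ten beads per cell in serum-free medium at 37°C for 10–25 minutes. Keep coatings below the uptake plateau, since saturation conceals differences.
3. Chill to stop uptake, then split. Add buffer to one half and complementary BlackBerry Quencher oligonucleotide (1 µM final) to the other to darken external beads. Fix after ten minutes on ice.
4. By flow cytometry, obtain background-subtracted mean fluorescence for all neutrophils, quenched (Q) and unquenched (U). Avoid percent positive, because one internal bead keeps a cell positive.
5. Correct for incomplete quenching with r, the quenched-to-unquenched ratio of free beads. The internalized fraction is (Q/U − r)/(1 − r), provided uptake leaves brightness unchanged.
6. Compare within donors, because donors vary, and confirm bead location by confocal microscopy.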